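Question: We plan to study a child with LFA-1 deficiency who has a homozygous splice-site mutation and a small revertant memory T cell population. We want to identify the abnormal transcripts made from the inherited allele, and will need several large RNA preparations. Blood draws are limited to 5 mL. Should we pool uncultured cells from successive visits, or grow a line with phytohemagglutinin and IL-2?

Best answer: You would be multiplying a mixture of cells before examining it, and any members that divide poorly get swamped. In this disease, memory revertants can fail to proliferate while deficient T cells grow normally, so your line will probably contain almost none. That would defeat a search for reversion, which belongs in uncultured cells.

However, the loss only matters if the answer lies in the missing cells. You are asking about the inherited allele, and every deficient cell that grows carries it. Losing the revertants takes away nothing you need. Grow the line from a single draw, and harvest RNA as usual.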